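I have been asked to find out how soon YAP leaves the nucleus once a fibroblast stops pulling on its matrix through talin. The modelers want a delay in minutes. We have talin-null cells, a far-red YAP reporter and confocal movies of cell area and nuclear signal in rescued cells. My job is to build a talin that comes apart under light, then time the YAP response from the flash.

My delay means little unless talin lets go when I start the clock. Inserting PhoCl or PhoCl2c is tempting, but I cannot count on tension to separate it quickly. Talin can keep working under intense 405 nm light, and I might end up timing photodamage.

I will use the noncovalent AsLOV2-Zdk2 pair, which bears talin's loads for minutes in darkness. I want V416L, since its slower rebinding keeps links from reforming between pulses and stretching my apparent delay.

I will coexpress talin-1(1–447)–mCherry–AsLOV2 and Zdk2–YPet–remaining talin, checking that spreading in the dark needs both. I will image them at 514 and 561 nm, never at the activating 488 nm, and pulse repeatedly at 458 nm, starting near 3 mW/cm² with four scan iterations.

For each cell, time zero will be when the rod starts moving inward from the head. Collapse should come within tens of seconds, so my delay will include any effect of changing shape. Identically illuminated cells carrying light-insensitive AsLOV2 will tell me whether light alone moves YAP.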